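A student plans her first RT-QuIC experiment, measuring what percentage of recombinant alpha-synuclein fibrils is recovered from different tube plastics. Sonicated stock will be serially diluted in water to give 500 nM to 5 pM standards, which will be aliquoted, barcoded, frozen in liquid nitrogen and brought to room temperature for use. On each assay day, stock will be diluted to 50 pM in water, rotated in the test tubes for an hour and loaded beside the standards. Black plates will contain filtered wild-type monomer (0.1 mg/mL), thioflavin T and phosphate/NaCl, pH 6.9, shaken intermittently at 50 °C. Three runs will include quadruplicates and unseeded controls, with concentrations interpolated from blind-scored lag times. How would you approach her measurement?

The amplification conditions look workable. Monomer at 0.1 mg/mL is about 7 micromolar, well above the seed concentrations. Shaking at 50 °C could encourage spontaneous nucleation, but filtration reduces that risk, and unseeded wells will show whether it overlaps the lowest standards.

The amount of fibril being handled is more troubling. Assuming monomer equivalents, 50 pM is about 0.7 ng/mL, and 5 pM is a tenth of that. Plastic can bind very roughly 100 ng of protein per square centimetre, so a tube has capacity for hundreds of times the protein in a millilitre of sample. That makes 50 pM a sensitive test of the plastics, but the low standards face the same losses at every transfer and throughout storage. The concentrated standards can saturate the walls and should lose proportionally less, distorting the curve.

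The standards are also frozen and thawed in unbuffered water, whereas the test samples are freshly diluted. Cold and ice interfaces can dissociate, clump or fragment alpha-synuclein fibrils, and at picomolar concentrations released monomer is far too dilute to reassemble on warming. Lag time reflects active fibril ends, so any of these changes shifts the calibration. What would she see if breakage outweighed the losses? The same mass would carry more ends, so even one freeze could leave the standards seeding faster. A fresh sample that had lost nothing would then lag behind the 50 pM standard, and she would report poor recovery from a perfectly good tube. The balance of these effects cannot be calculated from the plan, so she cannot treat frozen standards as either unchanged or merely a little weak. Any shift could also vary with concentration, and all her readings depend on the dilute end of the curve. Single-use aliquots would simply reproduce the error in each run, with tight quadruplicates and flat unseeded wells.

The sound course is to remove the difference in freezing history. She should freeze only concentrated stock, thaw one aliquot each assay day, and make both the 500 nM to 5 pM standards and the 50 pM samples from it in water. To limit wall losses from the standards, she should dilute them in low-binding tubes just before loading.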